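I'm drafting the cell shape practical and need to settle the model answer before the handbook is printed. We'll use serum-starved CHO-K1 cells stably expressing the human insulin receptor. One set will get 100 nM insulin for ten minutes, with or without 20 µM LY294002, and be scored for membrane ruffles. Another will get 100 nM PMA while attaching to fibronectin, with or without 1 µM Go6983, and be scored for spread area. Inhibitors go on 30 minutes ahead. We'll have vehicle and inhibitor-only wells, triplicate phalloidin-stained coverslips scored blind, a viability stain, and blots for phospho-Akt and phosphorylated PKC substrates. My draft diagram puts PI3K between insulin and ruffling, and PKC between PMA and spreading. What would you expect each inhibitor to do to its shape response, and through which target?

Insulin receptor signalling recruits PI3K through IRS proteins, and the resulting PIP3 helps activate Rac, which drives the branched actin growth behind ruffles. LY294002 at 20 µM should substantially suppress that lipid signal. PMA mimics diacylglycerol and activates conventional and novel PKCs, which promote integrin-dependent spreading, and 1 µM Go6983 should inhibit those isoforms well.

The main question is whether either drug could give the expected picture for another reason. LY294002 also inhibits mTOR and CK2 and binds some bromodomain proteins. However, ruffling within ten minutes is unlikely to depend on new transcription or translation, and loss of PIP3 is much the most direct explanation. PMA has targets besides PKC, including chimaerins and RasGRPs, but Go6983 acts at the kinase ATP site and does not block their binding of PMA. A loss of the extra spreading would therefore point to PKC.

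Your controls handle the more ordinary problems. The viability stain will reveal cells that are small because they are dying, and the inhibitor-only wells will show changes in basal shape. That matters because CHO cells spread on fibronectin without PMA, so Go6983 need not leave them round. The blots will show whether each pathway was stimulated and inhibited, with phospho-Akt serving as a readout of PI3K activity without implying that Akt itself makes the ruffles.

I am confident about the direction of both effects, though less so about how complete they will be. For the model answer, say that LY294002 is expected to reduce insulin-induced ruffling strongly by inhibiting PI3K, with a fall in phospho-Akt. Go6983 is expected to reduce PMA-enhanced spreading towards the unstimulated level by inhibiting PKC, with a fall in phosphorylated PKC substrates. Your diagram is right for this practical, and you can print it as drafted.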